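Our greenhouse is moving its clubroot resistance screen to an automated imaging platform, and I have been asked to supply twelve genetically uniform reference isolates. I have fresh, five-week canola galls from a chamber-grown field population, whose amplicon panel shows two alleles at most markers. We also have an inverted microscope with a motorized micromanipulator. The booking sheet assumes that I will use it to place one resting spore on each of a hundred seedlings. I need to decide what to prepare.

I should pick whole, intact, spore-filled host cells from enzyme-digested gall, wash away free spores, and inoculate each pot with one cell's entire contents. Even perfectly placed lone spores usually fail, whereas a cell's thousands infect most pots. I would have expected those thousands to preserve the mixture, but the resulting isolate is usually nearly pure, probably because one genotype dominates each cell. The evidence comes from one laboratory, so I will screen every isolate with our panel, sequence it, and accept only about 1% mixed SNP calls or less.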